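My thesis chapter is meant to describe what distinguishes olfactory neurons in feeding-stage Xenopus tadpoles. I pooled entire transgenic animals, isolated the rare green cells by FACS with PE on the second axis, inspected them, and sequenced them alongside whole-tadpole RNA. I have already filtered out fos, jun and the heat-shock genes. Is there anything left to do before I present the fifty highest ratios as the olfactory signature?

Yes, look for trypsin, elastase and other digestive products among the fifty. Removing stress genes leaves co-sorted cells untouched, and neither gating nor inspection excludes glowing visceral cells. A very abundant transcript unique to them approaches their share of sorted RNA divided by their share of tadpole RNA. Hypothetically, 4% over 0.2% gives twentyfold, enough to beat modestly expressed neuronal genes. Treat any such block as suspect. Let the positions of established olfactory markers set your cutoff, which may fall well beyond fifty, and confirm candidates by whole-mount in situ hybridization.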